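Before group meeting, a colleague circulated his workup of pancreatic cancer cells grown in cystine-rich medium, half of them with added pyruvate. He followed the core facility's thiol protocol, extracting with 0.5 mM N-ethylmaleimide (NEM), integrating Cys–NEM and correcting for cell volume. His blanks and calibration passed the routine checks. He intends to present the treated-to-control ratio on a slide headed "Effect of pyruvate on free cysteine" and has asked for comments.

A Cys–NEM peak contains the cysteine that was free plus whatever reversible adducts surrendered during extraction. Pyruvate creates just such an adduct, 2MTDC, and a low NEM dose still unravels it. His ratio could therefore sit at one despite substantial sequestration, and clean calibration would never reveal the problem. The slide should read "total available cysteine".

To answer his original question, he should omit NEM and quantify the non-reversing products that cells make from cysteine: 1DC with dihydroxyacetone phosphate, and 3GC with glyceraldehyde-3-phosphate.

**Preparation.** He needs sister wells in six-well plates for sizing, uncapped extraction and capped extraction. The capping solution is 0.5 mM NEM and 2 mM ammonium formate, pH 7, in 80% methanol. Ten volumes of it also stop the two standard reactions, each containing 2.5 mM labelled cysteine and one triose phosphate at 1 mM, after an hour at 37°C.

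**Harvest.** Two ice-cold saline washes precede scraping into 500 µL of neat 80% methanol or capping solution. After five minutes at 17,000 × g and 4°C, 350 µL is vacuum-dried. The residue is vortexed in 80% methanol, 40 µL per µL of cell volume, and recentrifuged. He should withhold some for 2MTDC before adding equal amounts of the NEM-containing standards.

**Measurement.** On alkaline ZIC-pHILIC, 1DC runs just ahead of 3GC, both at [M−H]⁻ 192.0336. The standards' retention and fragments distinguish them from carboxyethylcysteine. He should also record 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747), then express each conjugate's unlabelled-to-labelled ratio against controls.

**Reading the result.** Less conjugate and more 2MTDC, with the total preserved, point to sequestration. He must first exclude changed triose phosphate supply and altered release into the medium. The approach rests on few cell lines and no direct free-cysteine measurement, so his cells should show increasing conjugates from 50 to 800 µM cystine and a loss under 0.5 µM erastin. Even then, the values are relative and may lag sudden changes.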